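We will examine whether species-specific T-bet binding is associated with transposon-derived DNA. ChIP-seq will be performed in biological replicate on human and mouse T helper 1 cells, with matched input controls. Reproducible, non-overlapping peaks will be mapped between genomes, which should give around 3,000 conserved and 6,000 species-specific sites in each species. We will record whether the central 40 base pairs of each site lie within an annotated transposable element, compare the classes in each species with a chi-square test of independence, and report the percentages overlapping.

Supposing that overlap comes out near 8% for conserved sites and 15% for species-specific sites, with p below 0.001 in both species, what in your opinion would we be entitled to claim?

One class is twice the size of the other, which raises the question of whether the imbalance could distort the chi-square test. It does not, because the expected counts are calculated from the class sizes. The test needs independent observations and adequate expected counts, conventionally at least five per cell. Here, about 240 of 3,000 conserved sites and 900 of 6,000 species-specific sites would overlap an element, against expectations of 380 and 760. Those counts are ample, and using non-overlapping peaks means that each site is counted once.

The difference is also precisely estimated. It is seven percentage points, with a 95% confidence interval of roughly six to eight, and gives a chi-square of about 89 on one degree of freedom. The threshold for p below 0.001 is only 10.8.

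You would be entitled to claim that, in both human and mouse T helper 1 cells, species-specific T-bet sites lie in annotated transposon-derived DNA nearly twice as often as conserved sites, at about 15% versus 8%. That establishes the association you set out to examine, and finding it in both species strengthens it. The association involves a minority of sites, since about 85% of species-specific sites do not meet the overlap criterion, and whether the insertions created the binding is a separate question. Report the counts, percentages and ratio of about 1.9 alongside each p value.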